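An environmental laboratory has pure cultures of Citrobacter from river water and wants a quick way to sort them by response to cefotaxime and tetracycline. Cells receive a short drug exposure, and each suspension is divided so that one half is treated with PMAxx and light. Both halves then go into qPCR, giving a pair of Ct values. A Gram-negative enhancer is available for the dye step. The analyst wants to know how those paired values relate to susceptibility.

Let f be the fraction of template still amplifiable after dye treatment. With ideal doubling, ΔCt = Ct with dye − Ct without dye = −log2(f). Dye blocks the DNA it reaches, so f measures permeability, which depends jointly on strain, drug and enhancer.

A susceptibility call therefore requires f to stay high in exposed resistant cells and fall in exposed susceptible cells. Either requirement can fail. In E. coli, ampicillin plus enhancer can drive f toward zero despite resistance, while tetracycline without enhancer can leave it high despite susceptibility. Live and heat-killed controls measure f without drug, so they test neither requirement.

It follows that both must be measured directly. For each antibiotic, run known resistant and susceptible Citrobacter, exposed and unexposed, with no dye, dye alone and dye plus enhancer. Add heat-killed and no-template controls. Select the condition giving exposed resistant cells a live-like ΔCt and susceptible cells a clearly larger one. Repeat that pair in every run, treating either failure as indeterminate.

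The E. coli evidence is slim and establishes nothing for Citrobacter or cefotaxime, so validate against broth microdilution.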